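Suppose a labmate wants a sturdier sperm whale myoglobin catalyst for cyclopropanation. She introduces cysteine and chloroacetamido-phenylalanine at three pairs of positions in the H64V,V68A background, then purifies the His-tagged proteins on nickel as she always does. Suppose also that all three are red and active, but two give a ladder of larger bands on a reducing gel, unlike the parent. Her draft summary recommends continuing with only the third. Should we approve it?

That summary would count two sites as failures when their preparation may be at fault. Unclosed chains can couple to one another, and good myoglobin designs can give such ladders when tagged and purified on nickel. Support for this is limited and the reason is unsettled, so she should test her own designs by a second route.

Untagged myoglobin is easy to make. She should lyse the cells at pH 6.0 in 20 mM potassium phosphate with 10 mM NaCl, load SP Sepharose Fast Flow, and raise NaCl linearly to 500 mM over 60 minutes at 1 mL/min. She can finish with concentration on a 10 kDa membrane, a night near pH 8.5, and exchange into 50 mM potassium phosphate, pH 7.0. This route gives mostly monomer, although some constructs retain roughly a quarter dimer, which gel filtration can remove.

A fresh gel and a check for the 36 Da stapling loss should precede stability and activity measurements. Hold the summary until all three designs have been compared tag-free.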